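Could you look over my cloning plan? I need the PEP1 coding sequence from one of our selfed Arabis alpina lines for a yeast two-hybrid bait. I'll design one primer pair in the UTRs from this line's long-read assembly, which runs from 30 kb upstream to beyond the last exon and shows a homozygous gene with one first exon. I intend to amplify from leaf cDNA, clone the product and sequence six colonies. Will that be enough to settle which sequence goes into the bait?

Yes, one primer pair will do.

The case that calls for more is a gene with alternative sources for its 5′ end. In the accession Dor, PEP1 has two tandem copies of exon 1, several kilobases apart, and the choice of forward primer determines which coding sequence dominates the clones. For that reason I would normally add a reaction with another forward primer when a locus is unsequenced. Your assembly, however, comes from the very line you are using, extends well upstream and shows a homozygous gene with a single first exon. There is no second copy or allele for a primer to favour.

Here is how I would proceed.

1. Extract RNA from leaves of plants that have not been vernalised, since cold lowers PEP1 expression. Treat it with DNase and make cDNA, keeping a control without reverse transcriptase.

2. Amplify with your UTR primers and a proofreading polymerase, using no more cycles than you need for a clear band. This keeps copying errors down.

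3. Run the product on a gel, confirm that the control is blank and purify the band of the size predicted from the joined exons.

4. Clone it in a vector that accepts blunt ends and sequence your six colonies across the whole insert in both directions.

5. Align the reads with the exons in your assembly. A substitution found in one clone and absent from the assembly is most likely a copying error. A missing exon or retained intron points to a splice variant, so set that clone aside for this purpose.

Choose a full-length clone that matches the assembly at every coding base, and move its reading frame into the bait vector.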